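**When an inhibitor matches a knockout's tumor growth effect but not its immune effect**

When deleting a gene in cancer cells improves antitumor immunity, it is natural to treat a systemic inhibitor that slows growth equally as a stand-in. Yet the drug can pass the usual controls, work differently and shift immune infiltration the opposite way.

In subcutaneous Lewis lung carcinoma in C57BL/6J mice, tumor-cell Ago2 deletion and acriflavine (12.5 mg/kg intraperitoneally, five days a week) each roughly halve growth. Acriflavine inhibits RNA interference in a reporter assay, does not slow Ago2-knockout tumors, works again after Ago2 re-expression and spares body weight at this dose.

However, deletion roughly triples intratumoral CD45+ leukocytes by about 17 days after implantation, whereas acriflavine roughly halves them by treatment day five. In Rag2-deficient mice, which lack T and B cells, the knockout's benefit disappears, but the drug still halves growth. Adaptive immunity restrains the knockout tumors, while acriflavine acts through another, unidentified route.

Why leukocytes fall isn't established. Acriflavine may harm host immune cells, possibly through another target such as DNA topoisomerase, though treated tumors could instead recruit fewer cells.

The mismatch is known for this drug, dose and model, so don't assume that others either share it or escape it. The Ago2 inhibitor BCI-137 is one alternative to try. At 100 mg/kg in KP lung cancer tumors, it is ineffective alone but cuts tumor burden by about a third with anti-PD-1, much less than deletion does. Whether it shares the knockout's immune mechanism isn't established.

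Reporter, knockout and rescue controls remain useful for showing pathway inhibition and target dependence, but they do not establish an immune mechanism, and stable weight does not exclude immune suppression. Counting leukocytes and testing growth in Rag2-deficient hosts exposes the mismatch, whatever its cause.

Results differ between labs, so check this in your own model. Count CD45+ cells per milligram in vehicle-treated, drug-treated and knockout tumors on the same days, around treatment day five and again about 17 days after implantation. Compare growth with drug versus vehicle, and knockout versus wild type, in both immunocompetent and Rag2-deficient hosts.

Use the drug as a stand-in only if it matches the knockout in both the direction of infiltration and the dependence on adaptive immunity. Otherwise, base mechanistic claims on the genetic deletion.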